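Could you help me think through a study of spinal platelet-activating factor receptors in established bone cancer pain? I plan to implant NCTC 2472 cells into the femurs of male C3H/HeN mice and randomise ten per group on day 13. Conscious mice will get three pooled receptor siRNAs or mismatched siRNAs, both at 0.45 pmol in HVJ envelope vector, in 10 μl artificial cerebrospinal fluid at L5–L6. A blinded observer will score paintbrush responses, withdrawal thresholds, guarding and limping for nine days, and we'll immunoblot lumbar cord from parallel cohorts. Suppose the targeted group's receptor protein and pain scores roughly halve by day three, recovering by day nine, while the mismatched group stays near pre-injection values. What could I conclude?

If I imagine this result misleading me, my first suspect is the HVJ envelope or the RNA altering pain behaviour nonspecifically. But both groups receive the same carrier, RNA dose and injection. An effect large enough to halve scores would show in the mismatched group, which stays near baseline.

What could that control miss? One possibility is a sequence-specific off-target effect. It would have to produce substantial relief at only 0.45 pmol of pooled siRNA, which seems less likely than relief from the measured loss of a receptor for an inflammatory mediator. Matching time courses don't exclude it, though an independent siRNA would test it.

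The other blind spot is location, since lumbar injections can reach dorsal root ganglia, which the cord blot doesn't sample. They might contribute, but cord knockdown is demonstrated, so this mainly limits claims about which cells matter.

I would conclude that PAF receptors at the spinal level help maintain established bone cancer pain in these male mice. Roughly halving receptor protein reversibly reduces both evoked hypersensitivity and guarding and limping, with relief appearing as a rise in withdrawal thresholds. Recovery of protein and pain together by day nine fits transient knockdown and a continuing role for the receptor.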